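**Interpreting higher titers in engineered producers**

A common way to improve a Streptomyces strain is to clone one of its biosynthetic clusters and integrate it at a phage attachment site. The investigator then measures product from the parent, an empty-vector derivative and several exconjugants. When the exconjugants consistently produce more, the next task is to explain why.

Integration alters two things at once: how many clusters the cell has and where they lie. An empty vector accounts only for the backbone and disruption of the site. A lone cluster in a new position may raise titer severalfold, equalling a two-copy strain, or may simply restore parental output. The evidence for a gain is narrow and laboratories differ, so test each background.

The decisive control is a relocated single copy. Remove the native cluster, ideally with every gene present on the construct, and establish that production ceases. Put a construct matching the parental sequence into both this mutant and the parent. Confirm the number and position of insertions, then ferment independent clones together with the controls.

Subtract the empty-vector titer from the relocated titer to obtain the effect of moving. Subtract the relocated titer from the two-copy titer to obtain the effect of retaining the native cluster. A gain confined to the second difference supports dosage. A gain confined to the first shows that relocation suffices, though precursors may limit both strains. Gains in both suggest two causes.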